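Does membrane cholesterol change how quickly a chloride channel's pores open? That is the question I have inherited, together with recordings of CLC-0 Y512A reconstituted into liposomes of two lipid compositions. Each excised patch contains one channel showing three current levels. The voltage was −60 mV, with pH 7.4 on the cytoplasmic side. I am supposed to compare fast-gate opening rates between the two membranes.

Extra inactivation could masquerade as slower opening here. Y512A's slow gate closes frequently at this voltage and pH, sometimes for under 200 ms, which is too brief to separate reliably by eye. For each membrane, I will fit the initial slope of the semilog cumulative zero-current dwell plot to obtain τ₀. Before computing rates, I will drop all zero-current events exceeding 5τ₀, typically about 50 ms, with their durations and flanking transitions. C212S should be a much cleaner alternative, but I cannot assume that in liposomes without checking for a long tail in its dwell plot.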